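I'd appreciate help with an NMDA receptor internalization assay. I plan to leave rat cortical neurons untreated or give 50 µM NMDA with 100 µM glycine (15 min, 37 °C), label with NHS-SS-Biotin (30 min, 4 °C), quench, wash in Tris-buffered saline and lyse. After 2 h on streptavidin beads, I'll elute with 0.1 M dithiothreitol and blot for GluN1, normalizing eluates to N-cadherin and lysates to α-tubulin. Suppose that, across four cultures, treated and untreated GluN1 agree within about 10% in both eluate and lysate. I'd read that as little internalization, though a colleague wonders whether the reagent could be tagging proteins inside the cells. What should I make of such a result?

Let's start with what has to be true for this assay to work. Internalization moves GluN1 from outside to inside without necessarily changing its total, so we see a fall in the eluate only if the label stays outside. Sulfo-NHS-SS-Biotin stays out because it carries a charged sulfonate. NHS-SS-Biotin, as you have written it, lacks that group and crosses membranes. Working at 4 °C stops trafficking, but it does not stop a small, uncharged molecule from diffusing in over 30 minutes.

How much would that matter? We would be tagging endosomal receptors along with the substantial GluN1 pool in the endoplasmic reticulum. Suppose, for illustration, that half of GluN1 starts on the surface and treatment internalizes 40% of that. A surface label falls by 40%, whereas a label reaching both compartments equally does not fall at all. Even if internal labelling is only half as efficient, we go from 75 units to 65, a drop of about 13%. That is enough to bury a large response.

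Would our controls warn us? N-cadherin is labelled by either reagent, and tubulin in the lysate only reports loading. Quenching stops further reaction without undoing internal labelling. The cytosol's reducing environment may cleave some of the disulfide linker, but we cannot count on that in the cold, especially for labels inside vesicles.

So your colleague is probably right, and agreement within 10% would tell us that total GluN1 is about stable while leaving internalization unanswered. Check the bottle first, in case the name was shorthand for the sulfo form. If it is the uncharged reagent, we should repeat with Sulfo-NHS-SS-Biotin and blot the eluates for tubulin or another intracellular protein, including after NMDA, which can make neurons leaky. With those markers essentially absent, unchanged GluN1 would support little net surface loss at 15 minutes.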